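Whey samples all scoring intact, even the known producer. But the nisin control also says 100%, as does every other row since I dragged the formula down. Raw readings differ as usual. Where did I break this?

Most likely a control reference slid down when you dragged the formula, so each row is now being compared with itself. With raw readings differing as usual and even nisin at 100%, the spreadsheet is the place to look, and you shouldn't need to repeat the plate.

Click the nisin control's result and press F2 to see which cells it uses. The calculation should be 100 times (sample ratio minus nisin ratio), divided by (untreated ratio minus nisin ratio). If the untreated reference points to the sample's own row, the top and bottom are identical and you always get 100. That happens easily when the first row is the untreated control, because the formula looks right there.

Put the control means in their own cells. With sample ratios in column D, the untreated mean in H1 and the nisin mean in H2, enter this in row 2 and fill down:

=100*(D2-$H$2)/($H$1-$H$2)

The dollar signs hold the controls still while D2 moves.

If your control references were already fixed, check these:

- The sample reference may be locked too. If every row says $D$2, they all repeat the first result, so remove those dollar signs. Check the ratio column for the same mistake.
- Calculation may be set to manual, which copies the first value down without updating it. If F9 changes the numbers, switch to Automatic under Formulas, Calculation Options.
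- A MIN or IFERROR wrapper may be turning bad results into 100. Remove it while you troubleshoot, since values slightly outside 0 to 100 are normal.

Once it is fixed, untreated wells should average 100 and nisin wells 0. That is true by construction, so also work out the known producer by hand and check that the sheet agrees. If the two control ratios are themselves nearly equal, make sure the ratio divides the two channels from the same well. Then check any other plates analysed with a copy of this sheet.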